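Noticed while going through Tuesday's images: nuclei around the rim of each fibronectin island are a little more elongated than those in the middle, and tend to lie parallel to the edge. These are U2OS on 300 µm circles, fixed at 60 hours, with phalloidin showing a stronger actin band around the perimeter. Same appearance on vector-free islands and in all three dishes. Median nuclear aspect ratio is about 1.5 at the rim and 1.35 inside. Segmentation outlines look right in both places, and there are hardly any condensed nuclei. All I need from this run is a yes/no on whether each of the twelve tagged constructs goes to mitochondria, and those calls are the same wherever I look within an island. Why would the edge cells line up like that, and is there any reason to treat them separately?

This is normal behaviour for cells at a pattern boundary, and there is no reason to treat them separately for your mitochondrial calls.

Cells at the rim cannot spread outwards, so they extend along the edge and build tensioned actin bundles parallel to it. That is the perimeter band you see with phalloidin. The nucleus tends to follow the cell's long axis and is squeezed slightly by the surrounding cytoskeleton, while interior cells have neighbours on all sides and less of a preferred direction. A shift from 1.35 to 1.5 fits that well, particularly after 60 hours of filling the island.

Seeing it on vector-free islands in all three dishes points to geometry rather than your constructs, and the good outlines and scarcity of condensed nuclei argue against segmentation errors or dying cells. Rim position would matter if you later measured something sensitive to mechanics, such as nuclear shape or YAP localisation. For this run, pool the rim and centre cells and score your twelve constructs.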